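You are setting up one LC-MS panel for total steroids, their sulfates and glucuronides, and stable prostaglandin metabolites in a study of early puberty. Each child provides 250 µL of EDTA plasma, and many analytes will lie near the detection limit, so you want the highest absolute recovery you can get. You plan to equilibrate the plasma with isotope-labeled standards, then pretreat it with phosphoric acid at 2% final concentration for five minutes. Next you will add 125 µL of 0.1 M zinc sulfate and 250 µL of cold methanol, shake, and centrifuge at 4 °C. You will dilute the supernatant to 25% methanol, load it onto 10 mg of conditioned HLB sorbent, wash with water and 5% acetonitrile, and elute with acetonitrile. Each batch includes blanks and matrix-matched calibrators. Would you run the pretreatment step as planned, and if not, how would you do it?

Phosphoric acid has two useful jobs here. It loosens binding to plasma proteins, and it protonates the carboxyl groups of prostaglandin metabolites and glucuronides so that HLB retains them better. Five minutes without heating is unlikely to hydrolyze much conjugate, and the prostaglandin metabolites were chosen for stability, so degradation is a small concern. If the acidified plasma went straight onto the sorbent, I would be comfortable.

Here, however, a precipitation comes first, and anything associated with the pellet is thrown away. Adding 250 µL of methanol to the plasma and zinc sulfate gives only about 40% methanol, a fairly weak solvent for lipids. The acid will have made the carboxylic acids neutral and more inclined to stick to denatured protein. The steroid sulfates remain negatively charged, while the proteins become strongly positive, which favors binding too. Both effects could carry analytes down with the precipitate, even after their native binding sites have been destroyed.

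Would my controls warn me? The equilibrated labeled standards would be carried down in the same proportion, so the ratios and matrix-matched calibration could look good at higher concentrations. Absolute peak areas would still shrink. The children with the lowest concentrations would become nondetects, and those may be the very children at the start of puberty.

To protect those samples, I need a way to free the analytes before the pellet forms, since even unacidified protein can take bound compounds with it. Cutting up the carrier proteins is one candidate. Its benefit is an empirical matter, suggested by measured recoveries: a short proteinase K treatment tends to improve recovery where phosphoric acid reduces it, and these analytes tolerate the brief warming. Support for this is still narrow, so I will verify it on pooled plasma with and without enzyme, comparing raw areas from spikes added before and after preparation. That will also show whether the acidic analytes are recovered well without acidification. My batch blanks will contain the enzyme too.

I would not run the acid step. I will equilibrate the 250 µL of plasma with its standards, add 5 µL each of 20 mg/mL proteinase K and 0.25 M calcium chloride, and shake at 37 °C for 15 minutes. I will then precipitate with 125 µL of 0.1 M zinc sulfate and 250 µL of cold methanol, centrifuge cold, dilute the supernatant with plain water to 25% methanol, and load it onto the HLB.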